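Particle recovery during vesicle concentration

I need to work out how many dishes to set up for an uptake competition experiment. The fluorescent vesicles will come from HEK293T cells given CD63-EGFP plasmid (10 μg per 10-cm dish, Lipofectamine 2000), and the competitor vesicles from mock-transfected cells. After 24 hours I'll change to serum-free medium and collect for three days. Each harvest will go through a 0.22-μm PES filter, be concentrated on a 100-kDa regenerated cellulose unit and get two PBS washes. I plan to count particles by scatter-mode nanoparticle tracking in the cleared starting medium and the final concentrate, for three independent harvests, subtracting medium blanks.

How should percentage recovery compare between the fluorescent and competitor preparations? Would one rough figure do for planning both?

Scatter-mode tracking counts anything that scatters enough light, regardless of EGFP, so even a sample without vesicles could give counts. The main candidate here is leftover Lipofectamine material, which fresh-medium blanks miss and which could differ if your mock lacks DNA. To separate the recoveries, it would have to make up a substantial share of the counts and behave differently during processing. The medium change removes most of it, especially with a rinse, so I would expect a modest effect.

CD63-EGFP could also shift vesicle size, but that matters only if many vesicles become large enough for the 0.22-μm filter to catch or too small to track. A tag of a few nanometres or a modest size shift won't do that, and both populations are far larger than the 100-kDa pores. Losses should mainly come from adsorption and handling, which the preparations share.

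Expect similar percentage recoveries, and use one figure for both. Roughly 30 to 40% is a cautious planning assumption until your first harvest replaces it. Particles per dish may still differ, because transfection and CD63 expression can affect release and viability. For each preparation, divide the particles needed by its own starting yield per dish times the shared recovery, allowing for the competitor excess.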